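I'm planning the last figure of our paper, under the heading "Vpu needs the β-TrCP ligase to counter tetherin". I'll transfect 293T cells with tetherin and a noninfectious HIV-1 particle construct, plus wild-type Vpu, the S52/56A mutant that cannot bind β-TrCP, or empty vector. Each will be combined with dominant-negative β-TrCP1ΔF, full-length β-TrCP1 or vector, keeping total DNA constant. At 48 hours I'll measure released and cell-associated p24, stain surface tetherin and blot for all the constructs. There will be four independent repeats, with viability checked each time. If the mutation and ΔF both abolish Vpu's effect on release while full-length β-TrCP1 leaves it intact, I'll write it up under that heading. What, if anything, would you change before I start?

Your heading claims a need for the ligase, so it matters whether the mutation and ΔF could both block release for some other reason.

ΔF should stabilise IκB and dampen NF-κB, which could change expression from your plasmids. However, expressing release as a fraction of total p24, alongside your blots, largely covers that. Constant DNA handles transfection load, and the viability checks address p24 leaking from dying cells. The arms without Vpu will show whether ΔF affects surface tetherin by itself.

The serine mutation is harder to interpret. It prevents β-TrCP binding, but it also removes phosphates from a short cytoplasmic tail that engages trafficking machinery, including clathrin adaptors. The mutant could therefore fail because it cannot reroute tetherin, even if ubiquitination were dispensable.

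ΔF looks like independent confirmation, but it retains the domain that binds those same phosphoserines. An abundant protein parked there could cover the tail and exclude other partners. Both treatments could then abolish release enhancement by disabling one patch of Vpu, without the ligase being required, though results differ between labs on whether Vpu can counter tetherin without it.

Full-length β-TrCP1 helps, because it binds there too. However, it assembles into an active ligase and can be turned over, whereas ΔF may persist in dead-end complexes. Even similar bands on a blot would not establish similar occupancy of Vpu. Your predicted result could thus appear in all four repeats with the heading still wrong.

I would add combined knockdown of β-TrCP1 and β-TrCP2, since either may cover for the other, against a nontargeting control across your three Vpu conditions. This removes the ligase adaptor while leaving Vpu's tail intact and free. Confirm that depletion is functionally effective by showing loss of Vpu-driven CD4 degradation in parallel wells. Keep the heading only if knockdown also largely removes Vpu's release advantage. Masking is a risk I have reasoned out, and I cannot say it will occur, but I am fairly sure the present design cannot exclude it.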